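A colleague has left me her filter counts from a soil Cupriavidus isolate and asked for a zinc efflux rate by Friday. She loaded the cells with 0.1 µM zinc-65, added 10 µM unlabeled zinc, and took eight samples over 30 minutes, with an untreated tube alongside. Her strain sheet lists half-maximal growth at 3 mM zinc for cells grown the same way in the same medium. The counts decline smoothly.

I would worry about the chase if it approached the strain's inhibitory concentration, where incoming zinc can overload cells and slow label loss by inhibiting them or diluting the tracer. Here, 10 µM is three hundred times below the concentration that halves growth, and still a hundredfold above the tracer. I have no reason to redesign anything. I will fit C(t) = C0 × exp(−kt), check C0 against the measured load, and report k × C0 as the initial net efflux rate, with k and the untreated control beside it.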